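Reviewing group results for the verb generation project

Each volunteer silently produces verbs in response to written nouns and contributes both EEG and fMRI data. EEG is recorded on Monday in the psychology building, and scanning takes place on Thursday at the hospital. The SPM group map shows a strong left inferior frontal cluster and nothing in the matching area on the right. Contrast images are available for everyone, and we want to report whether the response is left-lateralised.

1. Note where the EEG was recorded. Equipment worn during scanning can darken nearby cortex until SPM's intensity mask excludes it, making a map look one-sided. Our volunteers had their EEG on another day, so that cause is absent and no correction for it is needed.
2. Carry out the usual quality review, including motion, registration and a look at the group mask. These checks apply to any fMRI analysis, and if they pass, the existing models can stand.
3. Define matching left and right inferior frontal regions from an atlas. Drawing them around the observed cluster would bias the comparison towards the left.
4. Extract each volunteer's average contrast estimate from both regions. The existing contrast images are suitable, and they retain responses too weak to appear on the thresholded map.
5. Compare the sides with a paired t-test, because significance on one side alone does not establish a difference.
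6. Report the mean difference and its confidence interval so that readers can judge its size. If the left response is reliably larger, describe it as left-lateralised.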